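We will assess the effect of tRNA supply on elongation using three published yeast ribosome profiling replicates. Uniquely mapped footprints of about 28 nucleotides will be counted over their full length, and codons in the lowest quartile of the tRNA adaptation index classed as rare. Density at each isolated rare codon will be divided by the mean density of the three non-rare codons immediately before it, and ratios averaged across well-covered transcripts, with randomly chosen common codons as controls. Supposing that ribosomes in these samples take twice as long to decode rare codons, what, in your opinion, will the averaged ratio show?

The outcome depends on how footprints are assigned to positions. A ribosome decoding a rare codon protects roughly 15 nucleotides upstream of that codon and 10 downstream. Counting the whole footprint therefore credits its extra dwell time to about nine codons.

This has two consequences. Coverage at any codon sums ribosomes at about nine positions, so doubling the dwell at one raises coverage by only roughly 10%. More seriously, the three preceding codons lie inside the same footprint and receive the same increase. Dividing by them cancels even that diluted signal. Replicates and deep coverage cannot restore it, and the common-codon controls will give much the same value.

Each read should instead be assigned to its A-site codon, about 15 nucleotides from the 5′ end, with the offset calibrated at start codons. Those counts can then be normalized to the transcript mean.

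As designed, the averaged ratio will be close to 1 and essentially indistinguishable from the controls, despite the true twofold slowing.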